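A yeast biologist would naturally assume that a probe for the lipid phosphatidylserine goes dark when the lipid is gone. Yet secretory vesicles lacking it can still glow substantially, for unknown reasons. Read all that light as lipid, and a nearly depleted mutant looks reasonably well supplied.

An immunologist may likewise take a qPCR signal to mean that thymus cells make the protein encoded by a transgene. But ordinary qPCR also counts RNA from the noncoding strand, which may explain some unexpected positives. The mechanisms differ, but each reading has room in it for more than its supposed subject.

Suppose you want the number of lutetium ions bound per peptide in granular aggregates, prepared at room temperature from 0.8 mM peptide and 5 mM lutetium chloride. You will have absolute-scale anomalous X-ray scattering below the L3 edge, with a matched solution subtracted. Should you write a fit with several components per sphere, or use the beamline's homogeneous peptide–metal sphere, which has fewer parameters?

Your question concerns one state of an element, while your signal responds to the element in any state. Whatever else contributes will be added to the answer. Bound lutetium is your lipid, or your coding RNA. The unwanted contribution probably comes from excess salt collecting in the granules, and it would make a modest binder look extraordinary.

The yeast worker can subtract vesicles that lack the lipid. Your blank is less useful, since it lacks the granules altogether and removes only the surrounding solution.

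Write the fuller model. Even after subtraction, the homogeneous sphere calls all the metal bound and can come out about ten times too high. Include water, a peptide–lutetium complex and a peptide-free lutetium chloride phase, and report only the complex's ratio. The salt phase is inferred, and the division isn't unique, so map chi-squared against that ratio while refitting everything else. If the minimum is shallow, rely on metal and peptide assays of washed pellets.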